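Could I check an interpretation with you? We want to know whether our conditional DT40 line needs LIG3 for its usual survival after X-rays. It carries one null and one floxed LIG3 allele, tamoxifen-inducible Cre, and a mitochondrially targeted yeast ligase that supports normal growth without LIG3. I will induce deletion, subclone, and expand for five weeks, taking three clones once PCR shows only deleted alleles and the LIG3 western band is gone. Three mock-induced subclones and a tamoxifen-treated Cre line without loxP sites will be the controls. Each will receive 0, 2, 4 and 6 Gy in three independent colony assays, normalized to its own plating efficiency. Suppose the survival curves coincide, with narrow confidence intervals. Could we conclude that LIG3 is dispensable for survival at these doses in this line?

With a negative result, I would first want to be sure that the irradiated cells really lacked LIG3. In a bulk induction, cells that escaped deletion could supply the colonies, or leftover protein could do the repair. Your subcloning, PCR and western address both possibilities, and five weeks of DT40 divisions will have diluted the original protein to nothing of consequence.

Those weeks do raise the question of whether you have picked unusual survivors. If deletion killed most cells, the clones you recovered might carry suppressors that also concealed radiation sensitivity. But the essential job of LIG3 is mitochondrial, and your yeast ligase supports normal growth without it. There is therefore little pressure to select rare escapees, and agreement among three clones makes a chance alteration unlikely. Some adjustment by other ligases remains possible, but cells that survive normally by using another enzyme still do not need LIG3.

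The comparison itself is well protected. Mock-induced subclones share the cloning history, the line without loxP sites covers tamoxifen and Cre, and normalizing to plating efficiency separates baseline colony formation from radiation killing. Doses up to 6 Gy should kill enough DT40 cells to expose a meaningful change in sensitivity. Your narrow intervals matter here, because they let you put a small upper bound on any difference.

Colonies record eventual reproductive survival, so slower repair that still finished in time would look normal. Nor would the curves identify the ligase doing the work, or exclude a little yeast enzyme reaching the nucleus. Those points would matter if you claimed that LIG3 plays no part in repair, or that any cell could do without it. Your claim concerns survival in this engineered line, which is exactly what you are measuring.

So yes, with those results I would conclude with good confidence that LIG3 is dispensable for clonogenic survival after 2 to 6 Gy in this line expressing the mitochondrial ligase. You need no additional experiment to say that.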